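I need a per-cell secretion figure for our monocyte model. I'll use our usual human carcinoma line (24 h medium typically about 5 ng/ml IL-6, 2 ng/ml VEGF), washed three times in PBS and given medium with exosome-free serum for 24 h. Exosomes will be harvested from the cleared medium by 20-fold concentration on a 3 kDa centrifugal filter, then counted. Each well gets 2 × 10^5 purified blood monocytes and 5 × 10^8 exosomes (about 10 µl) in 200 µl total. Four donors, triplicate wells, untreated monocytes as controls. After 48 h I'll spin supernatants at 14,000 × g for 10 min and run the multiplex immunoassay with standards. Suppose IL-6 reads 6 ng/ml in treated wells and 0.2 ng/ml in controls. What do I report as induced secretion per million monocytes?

I can't report an induced secretion figure from this design, because most or all of the extra IL-6 could have come in with the exosomes.

The tempting calculation is (6 − 0.2) ng/ml × 0.2 ml ÷ 0.2 million cells, giving 5.8 ng per million monocytes over 48 h. But would tumour IL-6 survive the harvest? At over 20 kDa, it is retained by a 3 kDa filter and concentrates alongside the vesicles. Medium at 5 ng/ml becomes roughly 100 ng/ml, and putting 10 µl of that into 200 µl brings it back to roughly 5 ng/ml before the monocytes secrete anything.

Nothing else removes it. The PBS washes come before the medium is conditioned, the 14,000 × g spin leaves soluble protein behind, and untreated controls never receive the concentrate. VEGF would carry over too, at roughly 2 ng/ml.

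Subtracting the estimate leaves about 0.8 ng per million cells, but ordinary batch variation, filter losses and IL-6 consumption could erase that remainder or enlarge it considerably.

I'll separate the exosomes from soluble protein by size-exclusion chromatography and repeat, adding cell-free wells with the same exosome dose incubated for 48 h. Monocyte IL6 mRNA or intracellular staining would confirm that the cells are making it. I can then calculate secretion from treated wells minus both the untreated and the cell-free values.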